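The mouse line TgHoxa3-Cre is meant to mark, or delete a gene from, every neuron born in two segments of the hindbrain. It actually spares the back of one segment. The neurons arising there go on doing their jobs, and the gene seems less important than it is.

Fly biologists have a similar difficulty with timing. A death gene can eliminate nearly all its target neurons by adulthood while much of their material lingers through development. Those leftovers possibly keep giving cues to neighbouring cells, softening the apparent effect of removal.

The mechanisms differ, but both experiments credit a tool with finishing a job that it has only partly done.

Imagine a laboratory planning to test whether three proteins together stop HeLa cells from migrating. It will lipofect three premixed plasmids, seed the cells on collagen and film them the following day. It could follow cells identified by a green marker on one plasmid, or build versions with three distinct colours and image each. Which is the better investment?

The simpler plan also presumes a finished job, and untouched members of a group preserve the very behaviour an experiment aims to abolish. Green cells lacking one protein would be the spared neurons of this story. They might keep crawling, and an effective combination could be dismissed.

Three colours are worth the trouble. In A549 cells, another human line, lipofection delivers thousands of plasmid copies per cell, but only about half of expressing cells show all of three plasmids. Extra DNA does not fix this, and its cause is unknown. For HeLa cells that is grounds for suspicion, and a pilot should reveal the actual fraction. Give each plasmid its own reporter, set each brightness cutoff using cells that received only the other two, and count how many pass all three. Then draw the migration measurements from those cells.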